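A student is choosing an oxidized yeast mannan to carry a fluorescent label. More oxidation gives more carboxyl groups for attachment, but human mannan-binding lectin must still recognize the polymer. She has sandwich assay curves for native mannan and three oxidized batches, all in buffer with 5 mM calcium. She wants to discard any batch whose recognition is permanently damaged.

**Can these curves identify those batches?**
No. At 5 mM calcium, carboxylated mannan's relative binding can be understated, even with calcium vastly outnumbering carboxylates.

**What should she measure first?**
She should titrate every polymer at 5, 30 and 100 mM calcium, holding each level through capture, washing and detection. At each, she divides the oxidized concentration by the native concentration giving equal unsaturated, blank-corrected signal.

**Which value should guide her?**
She should use that ratio's plateau, adding levels if needed. Expect only partial recovery, and check each batch, since no general correction exists.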